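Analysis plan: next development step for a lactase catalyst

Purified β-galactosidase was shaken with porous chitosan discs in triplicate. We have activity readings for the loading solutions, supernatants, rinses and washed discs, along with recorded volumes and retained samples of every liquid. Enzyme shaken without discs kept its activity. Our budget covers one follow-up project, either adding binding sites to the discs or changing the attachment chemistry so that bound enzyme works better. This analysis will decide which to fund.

The decision depends on how much enzyme bound and how well it works. We will base both figures on protein. Shaking with a carrier can inactivate enzyme that stays dissolved, and activity depletion would count that loss as binding. Our stable control cannot exclude this because it contained no discs.

1. We will confirm that the enzyme is nearly pure and inspect the liquids for precipitate, which would be counted as bound protein.
2. We will measure total protein in the loading solution (P₀) and in the supernatant plus rinses (P₁), using buffer shaken with discs as the blank.
3. We will convert the matching activity readings to total units, A₀ and A₁. The activity of the washed discs, A_obs, must come from the same assay conditions.
4. We will compare the specific activities a₀ = A₀/P₀ and a₁ = A₁/P₁. A fall beyond replicate error will indicate inactivation in solution.
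5. We will calculate **yield = (P₀ − P₁)/P₀** and **effectiveness = A_obs/[(P₀ − P₁) × a₀]** for each replicate.
6. We will list (A₀ − A₁)/A₀ only as an apparent yield.

Low yield with good effectiveness will favor adding binding sites. Good yield with low effectiveness will favor new attachment chemistry. If both are low, we will start with the one that has more room to improve.

Activity alone could reverse this choice. It can roughly double the yield and halve the effectiveness, so that sparse binding of good enzyme looks like ample binding of impaired enzyme. The evidence for an error of that size is narrow, and we will compare our two yields to find its size here.

If specific activity has fallen, we will also try slower shaking. Before adopting it, we will compare activity per gram of discs, since gentler loading does not always give the more active catalyst.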